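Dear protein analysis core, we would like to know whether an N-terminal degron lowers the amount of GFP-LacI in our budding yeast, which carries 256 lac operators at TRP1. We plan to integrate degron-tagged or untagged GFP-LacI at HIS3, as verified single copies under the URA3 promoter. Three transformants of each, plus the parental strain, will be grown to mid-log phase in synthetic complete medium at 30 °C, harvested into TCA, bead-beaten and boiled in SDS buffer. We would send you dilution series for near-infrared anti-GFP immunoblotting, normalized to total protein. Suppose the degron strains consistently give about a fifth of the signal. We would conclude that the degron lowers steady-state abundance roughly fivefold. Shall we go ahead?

For a fifth of the signal to mean a fifth of the protein, both versions must reach the membrane and be detected about equally well, so let's follow them through.

The operator array is the first thing to consider. It can hold roughly several hundred LacI molecules, which could be a larger share of the total in the degron strain. With a gentle lysis and a clearing spin, we might discard that share with the chromatin and exaggerate the difference. Here, however, TCA, bead-beating and boiling in SDS should release bound and free protein alike. TCA also stops proteolysis quickly, so the degron version has little opportunity to disappear during handling.

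Then we come to detection. Short-lived GFP may be destroyed before its chromophore matures, which would bias a fluorescence comparison, but an antibody on a denaturing blot doesn't need a mature chromophore. The GFP epitopes are shared, and a modest size difference is unlikely to change transfer fivefold. Ubiquitinated forms could run above the main band, but they are usually a small, transient pool and would tend to show in the lane. The dilution series lets us compare within the linear range, the parental strain identifies background bands, and total protein is a sound denominator for cells grown alike.

Could the strains differ in production? Locus, promoter, copy number and medium are matched, and three transformants make a clonal oddity unlikely. An N-terminal addition could still alter translation or transcript stability. That would matter if we were claiming faster degradation, but the claim concerns steady-state amount, which holds by either route.

Please go ahead as planned. I'm confident that the risk of a fivefold artefact is low, and a consistent result would support your conclusion that the degron lowers steady-state abundance roughly fivefold under these conditions.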